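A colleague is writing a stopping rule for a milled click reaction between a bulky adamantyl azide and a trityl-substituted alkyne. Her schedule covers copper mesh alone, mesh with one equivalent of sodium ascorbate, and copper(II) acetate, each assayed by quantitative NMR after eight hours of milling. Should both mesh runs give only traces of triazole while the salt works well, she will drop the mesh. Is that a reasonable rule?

A poor yield after a few hours without additives can badly understate what copper mesh can do. With a bulky tetraphenylethene pair, for example, ascorbate and eight hours of milling turn a low yield into a high one. Her schedule already gives the mesh eight hours both with and without ascorbate, so traces in both jars would be a fair reason to reject it for these substrates. Approve the rule, and if that is the outcome, move the synthesis to the copper salt.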